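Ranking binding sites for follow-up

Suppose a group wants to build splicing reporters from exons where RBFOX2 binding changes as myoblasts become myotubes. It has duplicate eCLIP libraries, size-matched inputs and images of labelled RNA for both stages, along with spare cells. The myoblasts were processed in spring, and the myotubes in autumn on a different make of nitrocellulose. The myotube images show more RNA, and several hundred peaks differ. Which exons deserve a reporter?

Ranking the differences immediately would confound differentiation with membrane. Nitrocellulose retains a product-dependent amount of non-crosslinked RNA, often near a tenth of the signal and sometimes a fifth or more. Even a make with little RNA contamination can retain more, so brighter images need not mean more binding.

First, image equal crosslinked and non-crosslinked samples on both makes. At a shared unsaturated exposure, subtract local background from each excision region, then divide non-crosslinked by crosslinked signal to estimate the UV-independent share.

The deciding step is to split material from one stage across both membranes and prepare replicate libraries with inputs. Over a common peak set, plot log fold-enrichment over input for one membrane against the other. Make the same plot for replicates on a single membrane. Also compare significant peaks and enrichment of repetitive and abundant RNAs.

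If the plots show similar agreement, retention is unlikely to explain the stage differences, and exons can be ranked by change in enrichment. This is the expected outcome even with visible background, although the evidence covers few products. Otherwise, repeat both stages on one product before cloning.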